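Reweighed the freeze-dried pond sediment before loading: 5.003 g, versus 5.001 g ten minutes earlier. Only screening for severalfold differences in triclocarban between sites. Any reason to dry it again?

No, go ahead and load it. The 2 mg difference is only 0.04%, which is negligible against severalfold differences between sites. It's probably a little moisture picked up from the air or ordinary weighing variation. Record 5.003 g and keep the remaining sediment capped.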